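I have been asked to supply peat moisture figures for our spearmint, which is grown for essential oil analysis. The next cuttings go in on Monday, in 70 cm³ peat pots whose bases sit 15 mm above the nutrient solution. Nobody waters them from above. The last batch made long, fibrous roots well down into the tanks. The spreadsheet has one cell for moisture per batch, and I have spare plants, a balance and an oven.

I should sort the pots by how their roots cross the gap, then measure each group separately. Wet roots get pulled together by surface tension, and as few as three can form a wick that keeps peat above 70% water by volume. If I assumed that everything dries, I could be 40 percentage points too low.

Is 15 mm within reach? Capillary rise in a fully wettable channel is about h = 15/r, with both in millimetres. A channel of 0.5 mm radius lifts water 30 mm, twice my gap. Connected peat approaches just 0.1 kPa of suction per centimetre above the liquid, so it could nearly saturate if supply keeps up with losses.

First I will record the actual gap and pot height. Then I will inspect with a mirror, because pulling plants up could make the very bundles I am looking for. Each pot gets one of three labels: no roots in solution, separate roots, or continuous wet bundle. The first group may drop below 30%, and the last should be very wet. I cannot assign the middle group a value without measuring it.

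I will sample each available group next week and again after establishment, since a pot can be dry before its roots cross and soaked later. I will weigh the peat, oven-dry it to constant mass, and calculate percent water as 100 × grams lost / 70.

That single spreadsheet cell needs to become a table showing each group's frequency, moisture and capillary connection. I will add plant weights, because very wet peat holds little air, although compaction could also explain differences in growth.

These expectations rest on incidental chrysanthemum observations, and plentiful mint roots do not guarantee bundles. I will tease apart the bundles under a few pots and see whether they dry relative to undisturbed neighbours. I must also check that refilling never brings the solution up to the peat.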